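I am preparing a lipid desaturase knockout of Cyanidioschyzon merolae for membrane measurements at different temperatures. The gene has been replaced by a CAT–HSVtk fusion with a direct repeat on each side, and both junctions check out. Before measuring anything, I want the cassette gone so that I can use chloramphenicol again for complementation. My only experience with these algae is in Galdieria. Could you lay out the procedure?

Choose 5-fluoro-2′-deoxyuridine (5-FdU) as your counterselection drug, and confirm a killing dose in your own strain. You probably used ganciclovir in Galdieria, but HSVtk drugs do not transfer reliably among these genera. In Cyanidiococcus, ganciclovir causes only mild inhibition, allowing cassette carriers to overrun the few cells whose repeats have recombined. Removal with 5-FdU works there and in C. merolae, although the dose and schedule below come from one haploid Cyanidiococcus background.

1. Obtain the right compound, which is also sold as floxuridine. Neither 5-fluorouracil nor 5-fluoroorotic acid is the same reagent. HSVtk phosphorylates 5-FdU to 5-FdUMP, which kills by shutting down thymidylate synthase.

2. Move the knockout into an acidic liquid medium such as MA. Omit chloramphenicol, since the cells you want will have lost their resistance.

3. Set up a twofold series centered on 10 µg/mL, or about 41 µM. For example, use 2.5, 5, 10, 20 and 40 µg/mL, plus a drug-free culture. Give wild type the identical series to reveal any toxicity unrelated to the marker.

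4. Examine everything after seven days. Pick a concentration at which the knockout is mostly dead and wild type survives. Slower growth is insufficient, because recombinants start out heavily outnumbered. If slowing is all you get, try another HSVtk substrate before rebuilding the strain with a different marker.

5. Return the apparently dead culture to the incubator. Plan on outgrowth at about day 21, allowing that your species may differ.

6. Isolate single clones. Primers flanking the site should give the shorter excision product, and primers specific to the cassette should give none. Use the original knockout as a positive control for the cassette.

7. Test each candidate for renewed chloramphenicol sensitivity. A mutation in HSVtk can let a cell survive with CAT intact, which would defeat the selection for your complementation construct.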